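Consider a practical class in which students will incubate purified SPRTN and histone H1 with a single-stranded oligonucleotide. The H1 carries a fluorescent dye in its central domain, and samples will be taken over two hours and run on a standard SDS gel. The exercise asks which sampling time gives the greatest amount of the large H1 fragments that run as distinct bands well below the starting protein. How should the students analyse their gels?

A cleavage assay is suitable when it separates the products of interest from the starting material. With SPRTN and H1, this needs attention when a DNA is about to be declared inactive. Short blunt duplexes cause release of a peptide of about 2 kDa from the labelled C-terminus, and an internally labelled remainder might be indistinguishable from whole H1. A dye on the C-terminal tip lets that peptide be seen.

The class exercise concerns only large fragments that form their own bands, well clear of intact H1. The central dye and the standard gel are therefore appropriate as they stand.

Students should load equal volumes of each sample beside the usual no-DNA control and scan the gel without saturating the detector. In each lane, they draw boxes around the fragment bands, subtract local background and add the signals together. Dividing this sum by the intact H1 signal at time zero expresses the yield as a fraction of the starting label. They then plot yield against time and report the sampling time with the highest value.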